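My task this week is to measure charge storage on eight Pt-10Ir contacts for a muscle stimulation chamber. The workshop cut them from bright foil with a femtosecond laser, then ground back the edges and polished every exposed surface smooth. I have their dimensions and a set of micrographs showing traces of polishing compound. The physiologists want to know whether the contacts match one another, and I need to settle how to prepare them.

Most people would start with a short ultrasonic wash in ethanol, and I think that is right here. The case in which I would avoid it is an electrode whose working face has been laser-textured into pillars. There the wash can carry off several-micrometre chunks of useful structure along with the loose nanoparticles, and the electrode stores less charge without looking damaged. A CO₂-snow jet generally spares more of such a surface.

Our laser only cut the outlines, and any roughness it left at the edges has been ground and polished away. With no delicate relief anywhere on the contacts, the wash has only residue to remove.

I will therefore sonicate all eight alike, rinse them and confirm that the compound has gone. Next I will record voltammograms in phosphate-buffered saline, using the same potential window and scan rate throughout. For each contact I will integrate the absolute current over the time of one steady cycle and divide by exposed geometric area. The spread of those values will tell the physiologists how closely the contacts match.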